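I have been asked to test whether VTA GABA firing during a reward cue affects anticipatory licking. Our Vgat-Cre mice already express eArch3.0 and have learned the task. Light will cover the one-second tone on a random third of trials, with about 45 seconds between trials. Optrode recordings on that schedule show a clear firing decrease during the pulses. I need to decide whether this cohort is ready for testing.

I will go ahead with the eArch3.0 mice. Fading becomes a concern when these neurons are lit continuously for minutes: Arch can weaken within the first minute, which favors eNpHR3.0 for long sessions, although evidence is limited and labs report mixed results. Our light lasts one second, with long dark intervals, and we have recorded suppression on that very schedule. Arch suits this job. I will check early and late trials in the existing recordings, give fluorophore-only controls the same pulses, and compare licking between lit and unlit trials.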